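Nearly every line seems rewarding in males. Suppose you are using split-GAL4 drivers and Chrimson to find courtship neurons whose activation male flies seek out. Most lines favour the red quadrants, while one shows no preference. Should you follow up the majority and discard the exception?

Keep the exception. In retinal-fed females, empty split-GAL4 controls with Chrimson approach red light, although empty conventional GAL4 controls do not. That is a reason to measure the baseline in males.

Cross empty split-GAL4 to the same effector stock and alternate identically treated sons with your lines in one arena. Subtract their mean preference from each line's. Against a positive control, the majority may prove neutral, while the exception may drive avoidance or simply lack the stock's bias. Select lines by that difference, and retest them and the control with and without retinal.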